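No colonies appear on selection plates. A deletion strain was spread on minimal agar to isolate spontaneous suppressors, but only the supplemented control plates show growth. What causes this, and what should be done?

Often, suppressors are rarer than the number of cells you plated. Growth on the supplemented controls shows that the cells are alive, but a typical spread carries about 10^8, and bypass mutations can occur at 10^-9 or below. Grow several independent supplemented cultures, wash twice, and spread about 10^10 cells in total over 20 to 50 plates. Bag them and incubate for two to three weeks, since suppressors often grow slowly.

Next, the selection may be too harsh for a weak first mutation to form a colony. Add the supplement at about 1% of its usual concentration, which allows a few divisions, and look for colonies rising above the faint lawn. Restreak these without supplement. If you deleted an assimilation pathway, an inefficient substitute may need more substrate, such as ammonium, than standard agar supplies. In that case, before scaling up, try concentrations from the standard level to the highest the wild type tolerates.

It is also possible that no single mutation can bypass the deletion. To tell these apart, run unsupplemented and trace-supplemented plates side by side, with untreated cells and cells given UV to 10 to 50% survival, then recovered in supplemented medium. Streak the wild-type parent on the same minimal agar too, because its failure would point to the medium.

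If everything stays blank, passage the strain in liquid with limiting supplement so that small gains can accumulate, or introduce an overexpression library to find enzymes with useful side activities. Record viable counts and medium composition, since no colonies from 10^10 cells puts the frequency below about 3 × 10^-10 only under those conditions.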